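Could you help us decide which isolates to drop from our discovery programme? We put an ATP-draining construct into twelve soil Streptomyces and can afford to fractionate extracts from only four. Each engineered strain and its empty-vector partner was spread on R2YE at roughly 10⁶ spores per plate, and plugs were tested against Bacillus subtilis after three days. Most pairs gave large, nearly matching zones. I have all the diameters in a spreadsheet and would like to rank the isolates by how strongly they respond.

A zone reflects how crowded the producer was as well as which genes it carries. Dense growth can induce antibiotics by itself, probably through starvation, so your controls may already be doing what the construct was meant to trigger. Ranking this spreadsheet could discard your best responders. Repeat the comparison at about 10³ spores per plate first.

1. Pour exactly 20 mL of R2YE into each 9 cm dish, omitting added phosphate. Extra phosphate is no way to quiet the controls, since it can repress the engineered strains too.
2. Adjust each stock to 10⁴ viable spores per mL and spread 100 µL. This count matters most, so do not increase it to fill the plate.
3. Add plates with 10⁴ and 10⁵ spores. Evidence for the density effect is limited and laboratories disagree, so check where each control becomes active.
4. Grow at 28 °C and cut plugs from similarly covered areas at 48, 72 and 96 hours.
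5. Weigh dried mycelium from parallel cellophane cultures, because the construct may also increase growth.
6. For each pair, select a density and time giving reproducible growth and small control zones. Try fewer spores or earlier plugs if the control remains strong, and confirm with independent cultures.

For the ranking, assay a dilution series of each isolate's extract and fit d = a + b·log₁₀(C), where d is zone diameter and C is concentration. The engineered-to-control ratio is about 10^(Δd/b), where Δd is the difference in diameter. This assumes that both partners make similar active compounds.

Before dropping an apparent nonresponder, compare mycelium and agar extracts from the pair on one LC-MS instrument. Matching zones can conceal tenfold or greater differences in individual compounds. Then choose the four with the clearest reproducible gains. Dense plates may still be the better way to collect material for fractionation.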